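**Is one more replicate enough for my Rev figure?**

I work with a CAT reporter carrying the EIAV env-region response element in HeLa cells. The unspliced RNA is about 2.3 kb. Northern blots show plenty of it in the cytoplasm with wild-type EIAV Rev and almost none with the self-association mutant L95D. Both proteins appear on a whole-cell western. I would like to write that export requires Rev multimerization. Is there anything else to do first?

**Best answer:** Yes, repeat it with a different construct. Although residue 95 is far from the known nuclear localization signal (NLS), L95D disrupts nuclear localization along with self-association. Your lane would be nearly empty whether or not this RNA needs multimers, and a whole-cell western cannot reveal the problem.

1. Fuse an SV40 NLS to the C-terminus of full-length L95D, ahead of the stop codon. This protein still multimerizes very poorly, so good export argues that efficient multimerization is dispensable. Localization recovers only partly, however, which makes a modest drop ambiguous. Alternatively, use E109K, which localizes normally and gives a more interpretable defect, but retains enough self-association to miss some dependence. It has to be lysine. Find both positions by aligning your strain.

2. Consider length, counting the retained intron. Dependence tends to grow as RNAs get longer. With your element, expect E109K to work almost normally near 2 kb and poorly near 5 kb, so your conclusion could well reverse. These are not fixed cutoffs. To test length itself, extend the reporter without changing its protein product or its single functional response element.

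3. Validate the mutant in your HeLa cells. Use immunofluorescence for location and co-immunoprecipitation of differently tagged copies for self-association. A short Rev-dependent control should stay active and a long one should suffer. If both fail, suspect a general defect. Add wild-type Rev with the same NLS if you can.

4. Titrate Rev and blot cytoplasmic, nuclear and total RNA, with wild-type and no-Rev samples for every transcript. Unexported RNA probably decays, so a cytoplasmic-to-nuclear ratio alone can hide part of a defect.

Claim dependence only if your reporter suffers clearly more than the short control, and only for that transcript. This approach rests on two mutants, mostly overexpressed, and normal export would not prove that Rev works as a monomer.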